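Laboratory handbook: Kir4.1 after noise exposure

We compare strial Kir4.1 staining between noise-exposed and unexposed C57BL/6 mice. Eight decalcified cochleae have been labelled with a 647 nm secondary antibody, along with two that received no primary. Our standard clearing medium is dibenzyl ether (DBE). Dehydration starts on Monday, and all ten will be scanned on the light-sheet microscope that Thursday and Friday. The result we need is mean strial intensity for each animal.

Follow the standard DBE procedure and process all ten together. Strial measurements become unreliable when cochleae spend more than one to two weeks in DBE, because nonspecific fluorescence builds there at 647 and especially 790 nm, even while the dye survives. Such a schedule would call for separate batches or ethyl cinnamate. These samples enter DBE on Tuesday and are finished by Friday, so neither change is needed.

1. **On Monday, cut away surplus bone and vessels.** This leaves less material in the light path.
2. **Set each cochlea in 1% low-melt agarose.** Position the modiolus at right angles to the optical path so that all samples are viewed alike.
3. **Pass the blocks through 20, 40, 60, 80 and 100% ethanol, allowing one hour per bath.** Leave them overnight in new 100% ethanol, because residual water prevents clearing. Turn the tubes over now and then, but keep them off shakers throughout, as agitation can break the organ of Corti.
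4. **On Tuesday, soak them for three hours in two volumes of dichloromethane to one of ethanol.** Follow with two 15-minute baths of pure dichloromethane to finish extracting lipids. Work in the fume hood.
5. **Move them into DBE for about a day.** This matches refractive indices and makes the tissue transparent. They can stay there, shielded from light, until their turn.
6. **Scan on Thursday and Friday with identical settings.** Put exposed animals, unexposed animals and a control on each day, so that instrument drift cannot pass for a noise effect.
7. **Outline the stria and calculate its mean intensity.** Subtract the strial value from the no-primary controls to account for ordinary background. These controls also provide a local check on the first-week window, which rests on qualitative observations.
8. **Compare the groups as planned.** Average ears from the same mouse first, because they are not independent.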